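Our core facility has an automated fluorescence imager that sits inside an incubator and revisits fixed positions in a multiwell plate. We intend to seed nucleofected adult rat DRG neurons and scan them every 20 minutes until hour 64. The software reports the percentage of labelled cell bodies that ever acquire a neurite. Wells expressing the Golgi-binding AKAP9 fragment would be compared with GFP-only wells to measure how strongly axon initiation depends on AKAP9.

The software's denominator includes every labelled cell body, whether or not it stays alive for 64 hours. If s is the fraction remaining viable and p is their probability of initiating, then, ignoring cells that sprout before dying,

reported fraction = s × p.

A ratio between wells therefore measures initiation only when s is equal in both. The fragment breaks that condition by reducing long-term viability, however gentle the imager. Dividing by s is insufficient, since the remaining cells may be weak expressers.

To preserve s, nucleofect fresh cells with membrane GFP and BFP-marked Cas9 targeting AKAP9, at 0.5–1 µg each, and give control wells a non-targeting guide. This knockout lowers AKAP9 by 48 hours and blocks initiation through 64. Verify depletion by staining spare wells at 48 hours. Review the tracks blind, and estimate p per rat as initiating cells divided by viable, initially axonless, BFP-positive cells. Check that deaths are similar between conditions.

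Save the fragment for assays at about 24–36 hours. That window is approximate, so follow survival in your own plates.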